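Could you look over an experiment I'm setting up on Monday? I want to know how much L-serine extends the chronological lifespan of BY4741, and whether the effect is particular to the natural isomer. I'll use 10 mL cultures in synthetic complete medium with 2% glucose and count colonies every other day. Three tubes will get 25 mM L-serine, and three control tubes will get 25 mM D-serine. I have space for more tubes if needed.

D-serine itself lengthens chronological lifespan under these conditions at 10–30 mM, for reasons that are unknown. Your 25 mM controls would therefore outlive plain cultures, and using them as the only baseline would make L-serine look less effective than it is.

The most valuable change is to add three tubes with no supplement. Next, add both isomers at 5 mM, where L-serine already works and D-serine does nothing. That pair answers your question about specificity.

Since you have room, replace the 25 mM pair with matched pairs at 10, 20 and 30 mM. In triplicate, the whole design takes 27 tubes. Supplement at inoculation and age them as one batch.

At each dose, calculate three differences in mean lifespan, with confidence intervals. L minus untreated is the total benefit, D minus untreated is the control's own effect, and L minus D is the stereospecific advantage. Expect D-serine's gain to be fairly flat from 10 to 30 mM, with L-serine ahead throughout.

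Quote the extension against the untreated tubes, and rest your specificity claim on 5 mM.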